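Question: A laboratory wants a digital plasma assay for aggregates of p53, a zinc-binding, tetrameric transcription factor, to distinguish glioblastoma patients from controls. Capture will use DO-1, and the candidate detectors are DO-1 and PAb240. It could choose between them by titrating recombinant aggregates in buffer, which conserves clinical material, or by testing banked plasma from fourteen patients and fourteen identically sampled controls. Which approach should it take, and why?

Model answer: The target has a normal form built from identical subunits, and one candidate pair recognises nothing more specific than repetition of an epitope. Such a pair can respond to functional complexes as well as aggregates. A test containing only the intended analyte cannot expose this weakness, because it measures how well the assay responds without measuring what else it responds to.

In the titration, DO-1 detection gives the stronger signal and would be selected. In plasma, however, it also gives high readings from controls, probably owing to native dimers and tetramers. The laboratory would have saved its samples only to spend them on an assay that barely distinguishes the groups. PAb240 needs an epitope uncovered by unfolding, so it should largely ignore correctly folded assemblies. Its signal is smaller, but it separates patients much more clearly.

The laboratory should therefore choose on the banked plasma. It should split each sample between the two detectors, using 20 µL per measurement and initially 0.3 µg/mL detector, with blanks for each pair. It should then compare group separation, for example by the area under the ROC curve, and check that controls lie near the blank. These criteria should select DO-1 capture with PAb240 detection, with recombinant aggregates kept simply to show that each run has worked.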